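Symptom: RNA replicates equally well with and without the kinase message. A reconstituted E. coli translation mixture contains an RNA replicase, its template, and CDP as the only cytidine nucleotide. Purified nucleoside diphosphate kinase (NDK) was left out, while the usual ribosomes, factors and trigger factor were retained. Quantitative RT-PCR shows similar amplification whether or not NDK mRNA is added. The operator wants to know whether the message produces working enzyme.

Calling the mRNA inactive would be premature. Host NDK in other ingredients may already provide enough CTP, because just 0.1% contamination of a micromolar stock component amounts to nanomolar enzyme.

**First, rebuild the mixture without trigger factor or NDK.** Trigger factor can remain rich in NDK activity after purification that cleans other proteins, and it is unnecessary for translation. Restore it only if your product requires it and the batch tests clean.

**Locate other sources.** Before and after cleanup, hold each component at double its working concentration at 37°C for two hours with 2.5 mM ADP, 1.25 mM CTP, 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Read ATP with a fluorometric kit. A parallel tube lacking CTP reveals myokinase activity.

**Repurify the other tagged proteins.** Use two consecutive affinity columns, beginning with high-salt, nonionic detergent washes and tuning them against the assay.

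**Treat the ribosomes.** Make a base of 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold into base plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin for two hours at 150,000 g and 4°C, then rinse and redissolve in base plus 30 mM KCl. Wash again. Finish with three cycles of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter.

**Verify the repair.** Assay the complete mixture beside a blank and 1.6 and 16 nM NDK standards, then retest replication with and without mRNA. Check yield, which may fall below gel quantification even when replication responds. Save less purified mixture for checking expression.

These washes come from a single laboratory, so trust your own assay. If background persists, measure CTP formation with and without creatine kinase and myokinase individually, since their contribution is unsettled.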